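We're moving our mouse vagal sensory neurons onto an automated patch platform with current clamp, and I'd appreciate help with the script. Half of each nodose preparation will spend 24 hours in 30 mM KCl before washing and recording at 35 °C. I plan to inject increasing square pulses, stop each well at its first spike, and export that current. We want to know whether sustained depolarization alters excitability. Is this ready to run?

Extend the script first. In small mouse DRG neurons recorded at room temperature, this treatment increases the ramp current needed for a spike and cuts firing to strong steps, yet step rheobase seldom changes clearly. Your stopping rule could miss such a change. Vagal neurons at 35 °C may behave differently, so let your first plates settle it.

Put treated and control cells from one preparation on each plate, and keep the delay after washout short and matched. From −60 mV, give every cell 1 s ramps and 1 s steps. Start with 10 pA increments up to 1 nA, checking that this range suits your controls. Collect spike counts at one, two, three and four times each well's step rheobase.

Pay particular attention to the export filter. A well with step spikes but no ramp spike must survive quality control. Report how often that occurs, enter the ceiling as its ramp rheobase, and rerun the comparison without those wells.

Load the full script now, and cut it to steps alone only if step rheobase separates your groups on those plates.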